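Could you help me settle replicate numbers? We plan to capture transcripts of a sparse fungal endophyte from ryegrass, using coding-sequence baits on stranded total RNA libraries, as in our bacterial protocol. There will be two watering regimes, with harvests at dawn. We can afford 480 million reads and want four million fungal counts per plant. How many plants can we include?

That number rests on a purification borrowed from another kind of organism. Abundant unwanted molecules can survive enrichment to different degrees with different targets, eating into the read budget. If rRNA does so here, you will spread your reads over too many plants and miss faint drought responses.

Capture may not substitute for poly(A) selection in eukaryotes. Where bacteria give about 90% coding reads, nematode total RNA can give 20-30%, with much multimapping rRNA, against about 50% after selection. Labs' results vary and the cause is unknown, so check your fungus.

Pilot the least colonised plant both ways, mapping to grass and fungus together with multimappers retained. Divide four million by (fungal-mapped fraction × coding fraction). Scarce-nematode values would allow only five plants from total RNA, but about thirty with selection. If your pilot agrees, poly(A)-select before capture.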